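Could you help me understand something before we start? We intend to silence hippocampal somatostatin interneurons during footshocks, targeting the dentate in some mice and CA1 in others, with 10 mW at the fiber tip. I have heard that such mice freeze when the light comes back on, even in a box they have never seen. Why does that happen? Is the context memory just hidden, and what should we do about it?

Silencing during shocks leaves a fear association that renewed silencing brings out. In the dentate, this happens because the silencing was paired with shock. A hidden context memory is one possibility, but nobody has established it. The silencing might instead become a cue, much as a tone does. Either way, low laser-off freezing cannot show that nothing was learned.

Expect about 15% freezing under light in a new box, or half that on some rigs, against under 5% in fluorophore-only mice. CA1 silencing is reported to reduce ordinary recall, while dentate silencing can leave it apparently intact. The picture varies from lab to lab, so establish yours as follows.

1. Add fluorophore-only mice and opsin mice shocked without light.
2. Before training, give everyone 3 minutes off and 3 minutes on, to see whether light alone causes freezing.
3. About 24 hours after training, begin testing in both the shock box and a novel one, counterbalancing order. In the shock box, natural recall can obscure a rise, and silencing can interfere with recall.
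4. Use the training fibers, wavelength and 10 mW, running 5 minutes off, 3 on and 2 off.
5. Take ordinary recall from the first 3 minutes in the shock box. Take baseline from the 2 minutes just before light, because earlier freezing could swamp a small increase.

If freezing climbs and falls with the light in either box, and only in opsin mice trained with light, report a stored fear association without saying that it includes the context. An increase limited to the shock box suggests that retrieval needs both the silenced state and the place. If neither box shows one, confirm that silencing worked and controls learned, then describe low recall as consistent with impaired formation or consolidation. Build both tests into your dentate and CA1 cohorts now.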